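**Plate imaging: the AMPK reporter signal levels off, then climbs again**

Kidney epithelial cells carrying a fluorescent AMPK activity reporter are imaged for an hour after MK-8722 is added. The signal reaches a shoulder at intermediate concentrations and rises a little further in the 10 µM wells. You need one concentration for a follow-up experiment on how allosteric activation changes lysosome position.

**Likely cause:** At several micromolar, MK-8722 can also activate AMPK through AMP, and around 10 µM it can impair respiration. The reporter adds both routes together, so the strongest signal may include energy stress.

**Fix:** Treat matching wells with 0.1 to 10 µM in your imaging medium for the same hour. Blot for phospho-ACC, phospho-raptor and AMPK phospho-Thr172. Take the lowest concentration that phosphorylates both substrates strongly while leaving Thr172 near baseline, usually about 1 µM or less. Climbing Thr172 suggests stress without proving it, so check oxygen consumption before trusting those wells.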